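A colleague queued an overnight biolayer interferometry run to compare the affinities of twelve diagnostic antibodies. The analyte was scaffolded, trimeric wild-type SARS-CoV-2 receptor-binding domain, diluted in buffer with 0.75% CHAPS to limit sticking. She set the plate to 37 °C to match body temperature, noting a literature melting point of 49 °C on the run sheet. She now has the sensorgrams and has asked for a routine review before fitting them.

The run should be repeated near 25 °C, because the fits assume an analyte that stays folded all night. Her literature value describes detergent-free protein. With 0.75% CHAPS, the unfolding midpoint lies around 37 °C, so perhaps half the analyte was unfolded in the wells. That would distort both the active concentration and the apparent affinities.

Blaming the whole 12 °C difference on CHAPS remains an inference, and experience elsewhere is mixed, with detergents stabilising some proteins and destabilising others. She should therefore test her own running buffer, with and without CHAPS, by following tryptophan fluorescence from 20 to 95 °C. The steepest part of the first transition in barycentric mean wavelength gives the midpoint. The plate belongs 10–12 °C below it, and below the first departure from baseline.

In the repeat, she should compare analyte from the end of the queue with a freshly thawed −70 °C aliquot. Good binding from cooled leftovers would not rescue the original run, as they may have refolded.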